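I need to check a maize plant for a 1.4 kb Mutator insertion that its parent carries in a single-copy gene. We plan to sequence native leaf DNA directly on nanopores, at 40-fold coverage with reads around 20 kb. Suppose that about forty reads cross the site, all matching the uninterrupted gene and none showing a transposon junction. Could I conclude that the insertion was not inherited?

I would be arguing from missing sequence, which is risky whenever a method retrieves some sequences poorly. Short-read bacterial assemblies, for instance, lose transfer RNA genes inside repeats that the reads cannot span. In transposon-anchored PCR, real junctions can likewise go unseen, probably because they amplify or align badly.

Such losses need a step that disfavours the junction. My DNA will be read without amplification, and each read is long enough to contain the whole element with unique sequence on either side. An insertion chromosome would be read and placed much like its partner.

A heterozygote should therefore show the element in about half the spanning reads, and missing it forty times by chance is negligible. I would score the plant as a noncarrier and move on.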